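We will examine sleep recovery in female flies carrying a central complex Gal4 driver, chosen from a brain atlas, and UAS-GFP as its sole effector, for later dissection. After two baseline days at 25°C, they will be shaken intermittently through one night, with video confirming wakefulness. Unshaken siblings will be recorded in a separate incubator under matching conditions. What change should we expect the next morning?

Reviewer's comment: One might fear that the flies will doze between shakes, but the video covers that.

The design does resemble a risky one, with opposite changes in sequence and a driver inspected only in the brain. When a label chooses which cells are manipulated, overlooked cells can supply effects that are credited to the target. With heat activation, brain neurons can induce sleep while the ensuing decrease probably comes from the nerve cord, so each phase needs testing with tsh-Gal80.

Here, however, the driver activates nothing. It supplies only a fluorescent label, and the shaker removes the sleep. This is the standard deprivation assay, so expect extra sleep the next morning. Proceed as written: subtract each fly's baseline for the matching hours, subtract the corresponding change in unshaken siblings, and report the excess as homeostatic rebound.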